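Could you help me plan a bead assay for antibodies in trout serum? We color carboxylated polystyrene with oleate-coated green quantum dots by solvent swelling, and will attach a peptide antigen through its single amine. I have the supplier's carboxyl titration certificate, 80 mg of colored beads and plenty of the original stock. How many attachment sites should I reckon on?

Provisionally allow a third of what the original stock can actually couple, then replace that thinly supported estimate with a measurement. The dots settle at the surface and appear to block carboxyls. Your certificate predates this, and titrating again could hide it, since oleate apparently contributes groups that peptides cannot reach.

1. Take replicate 5 mg portions of colored, original and solvent-only swollen beads, including controls without EDC.
2. Give them an hour in excess EDC/sulfo-NHS in pH 5 MES.
3. React overnight in pH 8 phosphate with N-APPA, an amine carrying a pyridyl disulfide. Check that adding more does not increase binding.
4. Wash thoroughly, then treat with 4 mM TCEP for 45 minutes.
5. Spin out the beads, combine the supernatant with two washes, and record blank-corrected absorbance A at 343 nm.
6. Calculate nmol/mg as 125 × A × pooled mL ÷ bead mg, for a 1 cm cuvette.

Plan around the colored beads' result. Your peptide may reach fewer sites, so test several inputs before committing the batch.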